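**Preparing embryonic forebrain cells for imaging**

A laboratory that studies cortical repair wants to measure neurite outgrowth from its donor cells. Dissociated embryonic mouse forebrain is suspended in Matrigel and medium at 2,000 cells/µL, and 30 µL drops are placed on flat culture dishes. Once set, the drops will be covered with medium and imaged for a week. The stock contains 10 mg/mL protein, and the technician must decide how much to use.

Densely packed fetal cells in a small cortical cavity need little matrix, possibly because walls and cells provide support. There, 1 part Matrigel to 4 parts medium can set, and richer mixes can leave gaps against the host, although results vary between laboratories and need local checking.

These drops, however, hold sparse cells on a flat dish, so the gel must support itself. Follow the usual minimum of 3-4 mg/mL. Mix equal volumes of cold stock and cell suspension for 5 mg/mL, warm to 37 °C, and confirm setting before adding medium.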